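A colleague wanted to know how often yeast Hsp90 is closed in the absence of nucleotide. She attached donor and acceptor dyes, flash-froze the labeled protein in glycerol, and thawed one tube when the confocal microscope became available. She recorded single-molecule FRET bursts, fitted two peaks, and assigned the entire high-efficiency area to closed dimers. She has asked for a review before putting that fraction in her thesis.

The assignment needs a never-frozen comparison. In dye-labeled EF-Tu, freezing can unpredictably add a population at efficiency 0.9–1 that passes for compact protein. Whether Hsp90 does this is an open question. She should label a fresh batch, keep it dark on ice, and promptly measure replicates without nucleotide. She should then compare the fraction of doubly labeled molecules above 0.9 in each thawed tube. Any excess beyond fresh variation calls for new protein, since trimming could remove closed dimers. Frozen stocks become reasonable if they repeatedly match fresh material.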